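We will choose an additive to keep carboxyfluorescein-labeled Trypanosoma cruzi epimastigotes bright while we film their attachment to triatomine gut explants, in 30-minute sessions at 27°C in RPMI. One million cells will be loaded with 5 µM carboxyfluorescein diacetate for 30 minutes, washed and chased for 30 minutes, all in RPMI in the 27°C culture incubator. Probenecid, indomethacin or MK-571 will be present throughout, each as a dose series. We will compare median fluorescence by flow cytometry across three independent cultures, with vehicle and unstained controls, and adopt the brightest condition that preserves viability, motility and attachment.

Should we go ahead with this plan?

An efflux inhibitor can only preserve dye that has entered the parasite and been cleaved there, and nothing in the plan establishes that this happens well under these conditions. Uptake and esterase activity may be modest at 27°C, while some diacetate will hydrolyze in the medium. With a single reading after the chase, cells that never loaded look just like cells that loaded and leaked. All three drugs could appear useless, or one could win while remaining too dim to film.

The medium could make this worse. RPMI normally relies on bicarbonate and 5% CO2, whereas epimastigote incubators often run on air. If yours does, the medium will drift alkaline, speeding hydrolysis outside the cells and possibly altering both the dye's pH-sensitive fluorescence and the uptake of these weakly acidic inhibitors. I am confident of the direction of that drift, less so of its importance over an hour.

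Other objections carry less weight. Drug fluorescence is unlikely to rival well-loaded carboxyfluorescein under 488 nm excitation. Toxicity is covered by the viability, motility and attachment criteria. Having the inhibitors present throughout mixes effects on loading with effects on retention, but either serves your purpose, and the chase matches the length of a session.

Go ahead after an afternoon's loading test on one culture, using HEPES-buffered RPMI from then on if the incubator or stage lacks CO2. Compare vehicle-treated cells with unstained cells immediately after washing and again after the chase, on the cytometer and at your filming settings. If they start bright and fade, run the screen as written. If they start dim, raise the dye concentration until they are clearly visible before spending three cultures on the dose series.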